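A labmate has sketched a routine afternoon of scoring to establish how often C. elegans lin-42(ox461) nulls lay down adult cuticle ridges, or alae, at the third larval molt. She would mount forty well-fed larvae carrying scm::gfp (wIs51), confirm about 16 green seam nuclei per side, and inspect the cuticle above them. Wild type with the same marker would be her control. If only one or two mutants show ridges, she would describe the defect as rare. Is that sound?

Counts like these arise from the mutation and the marker acting together. On its own, lin-42(ox461) gives early alae in practically every larva. Add wIs51 and hardly any form them. One or two positives is therefore what she should expect from that strain, and calling the defect rare would badly misdescribe the null.

Neither safeguard would warn her. Seam cell number stays normal in marked nulls even as the alae disappear, and wild type lacks early ridges with or without a marker.

She should score the null without any reporter, using differential interference contrast optics. The larvae should hatch at low density on OP50, stay fed at 20°C, and be chosen by vulval invagination instead of age. She should class each as having no, partial or complete alae, then give the fractions with any and with complete ridges.

If she wants visible nuclei, elt-5::his-24::mCherry (gaIs233) preserves the frequency in this null. Swapping to mlt-10::gfp (mgIs49) would lower it to around a quarter. My recommendation is to keep the green strain for cell counts and spend the afternoon on forty unmarked larvae.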